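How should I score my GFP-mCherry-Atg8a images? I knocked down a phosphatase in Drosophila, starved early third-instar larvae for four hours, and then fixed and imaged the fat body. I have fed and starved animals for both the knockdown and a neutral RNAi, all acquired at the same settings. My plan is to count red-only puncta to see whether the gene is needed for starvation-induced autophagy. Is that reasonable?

**Best answer:** Counting red-only puncta is the standard approach, though it can mislead where cells break down the reporter too rapidly to display it. That appears to happen in garland nephrocytes, which lack large scorable vesicles and trustworthy mCherry. There, one measures whole-cell GFP against controls and treats a drop as more autophagy, although reports conflict and the direction needs checking locally.

You imaged fat body, where autophagy produces large, distinct reporter-positive vesicles, so go ahead with your plan.

Apply one set of size and intensity thresholds to blinded images. Count puncta positive for both colors as autophagosomes and red-only puncta as autolysosomes, since acid quenches GFP. Divide each count by the tissue area, average within each larva, and compare the starvation response between genotypes using larvae as replicates.

Make sure that starvation clearly increases red-only puncta in your neutral RNAi animals, and ideally add Atg5 RNAi as a blocked reference. A weaker increase in your knockdown would support a requirement for the phosphatase.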